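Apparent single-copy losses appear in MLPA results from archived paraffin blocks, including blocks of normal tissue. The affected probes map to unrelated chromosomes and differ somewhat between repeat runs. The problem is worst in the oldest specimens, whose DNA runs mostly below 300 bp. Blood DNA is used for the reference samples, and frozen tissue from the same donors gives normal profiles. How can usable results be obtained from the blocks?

The best fix is to replace the blood references with normal paraffin tissue of similar age, fixation and extraction. Formalin damage affects each probe differently, so normalising against intact DNA creates false losses. Scarce usable template probably explains the variation between runs, with extraction contaminants a lesser possibility.

1. Use at least three, preferably five, matched references per run, and analyse old and recent blocks separately. For a quick test, reanalyse an existing run using its normal blocks as references. Losses that vanish came from the mismatch, while remaining scatter points to template quantity or purity.

2. Re-extract poor samples from three to five 10 µm sections, discarding the exposed surface. Digest with proteinase K overnight at 56 °C, heat for an hour at 90 °C in a compatible kit buffer to reverse crosslinks, then purify and elute in low-EDTA TE.

3. Measure DNA by fluorometry and use about 100 ng in 5 µl. Rank samples by qPCR with a roughly 100 bp amplicon. MLPA probes need only about 60 to 80 intact bases, so short DNA can still work. Avoid whole-genome amplification, which distorts dosage.

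4. Check the control fragments. Prominent Q fragments suggest too little template or failed ligation, while low D fragments indicate incomplete denaturation, often from salt. If a twofold or fourfold dilution improves the profile, clean up the DNA to remove inhibitors.

5. Run independent duplicates and exclude probes with a standard deviation above about 0.10 among the references. Call a loss only when both runs agree and, where possible, adjacent probes support it. Validate your cutoffs on normal blocks outside the reference set and a block with a known deletion, using the frozen tissue as the benchmark.

Some of the oldest blocks may remain noisy and should be reported as uninterpretable by MLPA. For those, and to confirm important single-probe losses, use digital PCR with 60 to 80 bp amplicons and several reference loci, or FISH for large deletions.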